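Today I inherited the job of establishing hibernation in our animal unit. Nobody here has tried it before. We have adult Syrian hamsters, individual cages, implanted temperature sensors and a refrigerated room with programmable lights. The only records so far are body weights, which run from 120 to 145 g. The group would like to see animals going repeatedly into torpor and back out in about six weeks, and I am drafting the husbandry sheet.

The feeding line matters most. These hamsters eat between bouts, so generosity feels right, but with ample food they take about three months to start. Scarcity prompts them much sooner.

My sheet will specify 5 °C, eight hours of light and constant water. Days 0–20 are for acclimation, which I will not shorten because continued cycling seems to depend on it. Animals over 140 g often hibernate badly, so I will use about 8–10 g daily, individually adjusted, to aim for 115–135 g. Once hoards are cleared, the ration becomes 10 g on day 21, 5 g on day 22 and then 3 g daily. I expect torpor about ten days into restriction.

The evidence is one laboratory's, and the food could be chow or sunflower seeds, so I will try one in a pilot. Because animals can die in torpor, I need explicit approval, temperature readings at least every 90 minutes, daily breathing checks and agreed weight-loss and bout-length limits. Undetectable breathing needs a vet at once.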